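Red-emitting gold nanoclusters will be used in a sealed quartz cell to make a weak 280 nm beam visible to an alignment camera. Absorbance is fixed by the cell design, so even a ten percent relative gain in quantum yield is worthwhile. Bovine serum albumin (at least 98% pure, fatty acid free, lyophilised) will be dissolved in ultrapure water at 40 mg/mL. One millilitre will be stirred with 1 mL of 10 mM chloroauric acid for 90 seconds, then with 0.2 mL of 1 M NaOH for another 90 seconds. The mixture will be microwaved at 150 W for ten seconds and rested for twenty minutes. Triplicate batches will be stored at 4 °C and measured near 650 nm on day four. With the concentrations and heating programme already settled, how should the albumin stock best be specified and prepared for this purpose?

At 280 nm, much of the beam will be absorbed by albumin's tryptophan and tyrosine residues. That energy helps my camera only if it reaches an emitting cluster, and otherwise leaves as heat or ultraviolet fluorescence. With absorbance fixed, I cannot compensate by adding material, so both competing absorbers and the protein's arrangement around the gold matter.

Contaminating proteins look like a small problem. Even if the remaining two percent absorbed twice as strongly as albumin, they would take only about four percent of the light. Ultrapure water keeps quenching metals low, and measuring every batch on day four controls for maturation. I see little to gain from a purer grade.

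The fatty acid specification is harder to pass over. It sounds like additional purity, but bound fatty acids stabilise albumin against unfolding, and this synthesis exposes it to both alkali and heat. A protein that stays more compact could hold its aromatic residues nearer the gold, and energy transfer depends steeply on distance. It could also hold the cluster more rigidly, reducing losses as heat. A saturated fatty acid such as palmitate would absorb almost none of the beam. Defatted albumin might therefore give three closely agreeing batches that are all dimmer than necessary.

How far can I trust that argument? Strong alkali may overwhelm the stabilisation, and some unfolding is needed to expose the sulfur groups that bind gold. A ten percent gain is plausible, but I cannot be sure even of the direction. Finding out costs only three more small batches on the same schedule.

I will buy the specified defatted albumin as a defined starting material, prepare it fresh, and load half with about three sodium palmitate molecules per protein, keeping both stocks at 40 mg/mL. The loaded stock must be clear, since scattering would distort its absorbance. On day four I will compare red emission under 280 nm excitation at matched absorbance, and adopt the loaded stock if its advantage exceeds the batch scatter.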